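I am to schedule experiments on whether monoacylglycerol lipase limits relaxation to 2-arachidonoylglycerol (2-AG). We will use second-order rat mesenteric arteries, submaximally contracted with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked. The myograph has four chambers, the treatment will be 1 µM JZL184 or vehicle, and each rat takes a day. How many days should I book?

Before counting rats, I notice that everything differing between drug and vehicle will be credited to one enzyme, at a dose customary in other preparations. Whenever an inhibitor also reaches something else that feeds the readout, the difference contains both effects, and replication only makes the mixture more precise. Aminooxyacetate, meant to stop bacteria making hydrogen sulfide, can increase its release, probably by inhibiting enzymes that consume the gas.

My readout is tension, and JZL184 above 300 nM is reported to relax these arteries unaided. The cause is unknown and the evidence thin, but such relaxation would pass for potentiation and exaggerate the lipase's role.

So the inhibitor's own effect on tone caps my dose, and 1 µM is too risky. I will use 300 nM for 40 minutes before adding 2-AG, which is enough to enhance the response. The first days go to inhibitor alone against vehicle, in contracted segments, for the length of a full curve. If tone falls, I will lower the concentration. Then I can provisionally book about eight days, and refine that from the variability at the accepted dose.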